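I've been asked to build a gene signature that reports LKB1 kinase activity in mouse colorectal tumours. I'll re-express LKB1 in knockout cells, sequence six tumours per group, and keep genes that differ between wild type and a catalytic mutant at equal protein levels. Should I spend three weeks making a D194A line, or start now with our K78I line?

The whole signature is a subtraction, and I'd be trusting one small change to supply its zero. Things that are switched off often still run a little, and a responsive system can make much of that little. Engineered T7 promoters in bacteria keep expressing under saturating repressor, increasingly so with more polymerase, possibly because polymerase slips in after replication. Assuming silence overestimates the repression.

If my mutant runs a little, the most responsive genes will be on in both groups. I'd discard the very genes I want.

With K78I, I should expect this. Although called kinase-dead, it reportedly keeps roughly 10% activity. It looks null for tumour growth, yet restores anti-PD-1 sensitivity and nearly wild-type transcription, probably because those need little activity. D194A resembles the knockout transcriptionally, so it's worth the three weeks.

I'll define the signature from wild type against D194A, with empty vector alongside. Before sequencing, I'll blot for phospho-SIK, diluting wild-type lysate into knockout lysate to confirm that I can see below 10%. K78I can come along as a partial-activity group.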